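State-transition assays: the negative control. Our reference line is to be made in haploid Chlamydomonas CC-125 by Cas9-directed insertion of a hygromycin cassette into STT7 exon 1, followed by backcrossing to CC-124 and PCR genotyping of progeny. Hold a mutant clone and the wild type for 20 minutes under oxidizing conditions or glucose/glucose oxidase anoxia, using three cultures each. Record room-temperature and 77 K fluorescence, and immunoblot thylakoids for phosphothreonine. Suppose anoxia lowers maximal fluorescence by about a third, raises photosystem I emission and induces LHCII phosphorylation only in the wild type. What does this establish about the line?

I start with what anoxia should do. It reduces the plastoquinone pool and activates STT7, which phosphorylates LHCII and shifts antenna from photosystem II to photosystem I. The wild type shows all three expected signs. Lower maximal fluorescence alone might reflect damage, perhaps from peroxide made by glucose oxidase, but damage would not readily explain increased photosystem I emission together with LHCII phosphorylation, all absent from an identically treated mutant.

Could making the line have caused some other change that explains the difference? Transformation and Cas9 cutting can produce extra insertions, duplications or occasionally altered ploidy. However, a diploid would probably have revealed itself through poor progeny survival in the backcross, and unlinked changes tend to segregate away. More decisively, a secondary change would have to abolish the very phosphorylation that the disrupted kinase is known to perform. Extra chromosome copies are very unlikely to do that, while an exon 1 insertion explains it directly. Nothing described gives me a reason to suspect an abnormal karyotype.

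I conclude that the line is defective in anoxia-induced LHCII phosphorylation and the transition to state 2, remaining effectively locked in state 1 as expected for loss of STT7 function. It is suitable as the negative control for these assays. The result does not certify the rest of its genome, and I would want complementation before assigning unrelated growth or fertility traits to STT7, but its intended use does not depend on that.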